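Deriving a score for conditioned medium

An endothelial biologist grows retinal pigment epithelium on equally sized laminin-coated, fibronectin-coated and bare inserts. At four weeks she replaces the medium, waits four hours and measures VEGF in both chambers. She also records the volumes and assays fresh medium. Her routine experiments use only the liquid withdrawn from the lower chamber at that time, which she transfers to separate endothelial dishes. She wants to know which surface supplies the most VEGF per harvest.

Multiply the lower chamber's concentration gain by its volume. A volume V starts with C₀V of VEGF and ends with CV, so the harvest gains (C − C₀)V. This equals whatever entered minus whatever was lost.

Had she been ranking cell polarity, brief collections could shortchange coated inserts, and she would need BEST1 localization. But she uses only the withdrawn liquid, so any VEGF held back by a coating is rightly excluded. She should average (C − C₀)V across donors and choose the surface with the highest yield.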